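When infected mice do little better on a drug than on its solvent, a hasty reader blames the drug. But a mixture of DMSO and polyethylene glycol can itself curb bacterial growth and inflammation. The control animals are partly treated, and the drug has less disease to relieve.

RNA interference has a similar trap. A control RNA meant to silence nothing can lower a reporter gene's output, possibly through a chance match to a host gene. Test RNAs that lower it equally then seem to do nothing. In each case an active reference conceals a real effect.

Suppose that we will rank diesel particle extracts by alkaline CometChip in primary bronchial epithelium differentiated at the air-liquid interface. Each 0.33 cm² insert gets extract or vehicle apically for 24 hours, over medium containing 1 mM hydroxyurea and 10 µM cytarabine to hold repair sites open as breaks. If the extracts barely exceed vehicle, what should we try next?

Look first at what the reference receives besides solvent. Any addition that moves the readout in the treatment's direction can crowd out the response. Here the inhibitors raise control damage, so damaging extracts could all rank as weak. Unlike a solvent or control RNA, they cannot be exchanged for something inert, because detection depends on their activity. They must be reduced: differentiated cultures, for reasons unknown, tolerate less than monolayers do.

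1. Prepare basal media with 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea, each with one hundredth as much cytarabine.
2. Test each with vehicle and with benzo[a]pyrene at 0.57 µg/cm² (25 µL of 30 µM).
3. Choose a pair that reveals benzo[a]pyrene without being cytotoxic or pushing controls above 20–30% tail DNA. Expect about 0.25 mM and 2.5 µM.
4. Retest the extracts with and without that pair, comparing each arm with its own vehicle control.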